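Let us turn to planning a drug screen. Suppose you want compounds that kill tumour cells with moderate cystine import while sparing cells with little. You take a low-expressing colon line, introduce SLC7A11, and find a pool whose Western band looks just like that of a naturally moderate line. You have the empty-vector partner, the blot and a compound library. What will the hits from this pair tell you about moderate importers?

Possibly little, because your pool probably imports less than you intended. Introduced SLC7A11 tends to deliver less transport per band than native protein, even at modest levels, probably because other transporters compete for SLC3A2, its escort to the surface. The evidence covers only a few tagged lines, so check yours. Before screening, measure radiolabelled cystine uptake in several unstressed pools beside the natural line. Subtract background, express counts per cell, and divide by the parental value. Screen the pool that matches the natural line's uptake, and expect its band to be heavier.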